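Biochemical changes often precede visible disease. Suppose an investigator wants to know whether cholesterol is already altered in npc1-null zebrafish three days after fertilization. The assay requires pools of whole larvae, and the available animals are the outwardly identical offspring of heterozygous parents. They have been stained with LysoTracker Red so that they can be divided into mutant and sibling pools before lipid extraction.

The comparison depends on when the pools are picked. Freshly stained siblings glow almost as strongly as mutants, so immediate sorting mixes the genotypes and shrinks any true cholesterol difference. Mutants, however, retain the dye much longer.

Rinse the larvae and **keep them in dye-free egg water for about two hours**, protected from light at 28.5°C. When wild-type controls have faded, build the mutant pools from larvae with persistently bright olfactory placodes, found in front of the eyes. Because validation of this sort is limited, genotype a few spare larvae from each group.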